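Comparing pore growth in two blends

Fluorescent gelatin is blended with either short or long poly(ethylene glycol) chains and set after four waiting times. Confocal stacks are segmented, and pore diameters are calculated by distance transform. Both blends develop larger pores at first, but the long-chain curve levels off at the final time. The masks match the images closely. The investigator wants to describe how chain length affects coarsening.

Only one curve flattens, and it does so late, when coarsening may have trapped gelatin droplets inside pores. The transform treats these correctly segmented droplets as walls, so a central speck can halve the inscribed diameter. Inspect the pores before crediting chain length. In copies of all masks, reassign matrix islands fully enclosed in 3D to pore space, then recalculate. Because this remedy is largely untested, confirm it with manual wall-to-wall measurements that ignore droplets. If the plateau disappears, inclusions caused it.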